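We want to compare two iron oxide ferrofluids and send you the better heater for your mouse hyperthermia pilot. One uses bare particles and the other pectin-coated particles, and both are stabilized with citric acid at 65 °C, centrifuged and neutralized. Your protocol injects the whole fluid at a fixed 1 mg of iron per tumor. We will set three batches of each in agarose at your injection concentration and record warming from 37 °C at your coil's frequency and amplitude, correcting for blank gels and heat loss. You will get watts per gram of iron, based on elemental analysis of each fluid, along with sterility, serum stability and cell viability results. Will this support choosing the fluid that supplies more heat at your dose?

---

Warm citric acid can dissolve some iron oxide, and the resulting iron citrate can stay in the fluid through centrifugation and neutralization. Elemental analysis counts that iron, although it produces essentially no heat. If pectin changes how much dissolves, the fluids could differ in watts per gram even with equally good particles. But the injection contains the dissolved iron too. If a fifth of the iron were dissolved, both your measured value and the heat from a 1 mg dose would fall by a fifth. Total iron is therefore the right denominator for this choice.

Particle motion could also distort a ranking, because particles that heat by physically rotating in water lose much of that contribution when held in tissue, and a coating changes how freely they turn. Your agarose restricts that rotation. It is an imperfect imitation of a tumor, but it removes much of the advantage a freely rotating particle would have. Using the injection concentration also captures the initial magnetic interactions between particles, while serum stability testing should expose a fluid prone to clumping.

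Heating depends on frequency, amplitude and temperature, and two materials can swap places when those change. You are matching the coil and starting at body temperature, so no extrapolation is needed. Blank gels account for background warming from the coil, and the heat loss correction keeps the stronger heater from being underestimated as it warms.

That leaves the chance of picking a lucky preparation. Three batches of each will show whether the gap is large compared with batch variation. They may not resolve a small difference, but then little heat is lost by choosing either fluid.

Yes, I am confident that this supports choosing the fluid that supplies more heat at the pilot's dose. Watts per gram of iron multiplied by 0.001 gram gives the expected power per injection, which is the quantity the choice rests on. Go ahead as planned.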